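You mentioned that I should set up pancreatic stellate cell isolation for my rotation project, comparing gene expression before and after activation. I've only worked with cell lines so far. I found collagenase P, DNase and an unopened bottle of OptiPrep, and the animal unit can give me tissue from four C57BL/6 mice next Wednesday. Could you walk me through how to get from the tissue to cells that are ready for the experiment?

You'll digest the pancreas, then float the lipid-rich stellate cells on OptiPrep. Allow four hours and pool all four pancreases. You also need Gey's balanced salt solution (GBSS), BSA and culture medium.

- Collect into cold GBSS, trim off fat and mince promptly.
- Digest in 10 to 15 ml GBSS with about 1 mg/ml collagenase P and 0.1 mg/ml DNase for 15 to 25 minutes at 37°C. Pipette periodically, stopping when the fragments disperse.
- Add cold GBSS with 0.3% BSA, strain at 100 microns, spin at 450 g for seven minutes and wash.
- Resuspend in 8 ml buffer plus 2 ml OptiPrep, giving 12% iodixanol. Gently overlay 4 ml buffer and spin at 1,400 g for 20 minutes at 4°C, brake off.
- Collect the hazy interface band, wash, count and plate in DMEM/F12 with 10 to 20% FBS and antibiotics. Change the medium next morning.

Lyse some fresh cells for quiescent RNA, and harvest the rest around day 7, since plastic alone activates them. Expect fewer lipid droplets and higher Acta2 and Col1a1, and culture longer if needed. Check Ptprc and amylase too, because fresh preps carry more immune and acinar cells.

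Mesothelial cells can co-purify despite good lipid staining, and a changing proportion would distort your comparison. At both time points, co-stain an aliquot for SCA1 (stellate fibroblasts) and GPM6A (mesothelium). If mesothelium is appreciable, sort retinoid-positive, SCA1-positive cells from later preps, excluding F4/80, CD45 and CD31.

Yields are modest, so use small wells and a low-input RNA kit. Keep the pellet until you've counted, and rerun it at 15% if recovery is poor. This pool is one biological replicate, so book at least two more preps.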